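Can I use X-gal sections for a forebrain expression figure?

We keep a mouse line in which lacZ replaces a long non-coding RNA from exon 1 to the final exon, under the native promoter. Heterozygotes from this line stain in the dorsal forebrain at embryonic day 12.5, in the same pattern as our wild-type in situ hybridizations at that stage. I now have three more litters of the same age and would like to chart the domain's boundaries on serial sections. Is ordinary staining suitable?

Yes, stain them and chart the domain as usual.

The time to worry is when someone trusts an exon 1 replacement merely because it retains the promoter, is correctly targeted, or gives a phenotype. Such an allele can remove a long non-coding RNA without reporting its expression, as happens with near-complete replacement of Hotair. That is evidence from a single locus, and plenty of exon 1 designs report well.

You say that this very line reproduces the wild-type RNA pattern in the tissue and at the stage you care about. That agreement is what validates a reporter, so you have no reason to build an exon 2 version.

Genotype the embryos, fix them lightly, and cut serial cryosections in a consistent plane. Stain heterozygotes with the conditions that already work for you, including wild-type littermates to show background. Use heterozygotes for the figure, since losing both copies could alter the tissue. Then record the boundaries against anatomical landmarks in embryos from each litter, and name the exact allele in the legend.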